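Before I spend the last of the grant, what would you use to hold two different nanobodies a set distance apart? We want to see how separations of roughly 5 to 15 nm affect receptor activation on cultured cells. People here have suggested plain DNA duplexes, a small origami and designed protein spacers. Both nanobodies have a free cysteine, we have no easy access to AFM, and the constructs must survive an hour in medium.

I'd use plain DNA duplexes, which are cheap, stiff at this scale and checkable by native PAGE. Lengths of 15, 30 and 45 base pairs give about 5, 10 and 15 nm, though linkers add a few nanometres of play.

Couple each freshly reduced, desalted nanobody to its own 5′ amino strand using SMCC, purify by anion exchange, and anneal at room temperature. Make the shortest duplex GC-rich so it holds when dilute at 37°C. Use serum-free medium if possible, and check survival of one construct on a gel before ordering everything. Include single-nanobody duplexes, mixed together, as your unlinked control.

Protein spacers are the fallback if nucleases prove troublesome. Origami only earns its cost for larger distances or multivalent patterns.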